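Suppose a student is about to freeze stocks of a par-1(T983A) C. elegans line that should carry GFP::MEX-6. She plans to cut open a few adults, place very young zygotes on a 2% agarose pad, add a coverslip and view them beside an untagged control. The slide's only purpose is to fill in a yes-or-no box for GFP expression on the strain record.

**1. When would this way of mounting deserve a second thought?**

It would matter if she were measuring cytoplasmic asymmetry. Zygotes of this genotype can give variable gradients when compressed, which may reflect force on a cell that is still polarizing or may come from its early exit from the uterus. For that job she would compare early and late mounts, with and without spacers, at a single measurement stage.

**2. Does that concern reach the question she is asking?**

No, because she is recording only whether the tag is expressed. An embryo with a steep gradient and one with a flat gradient both contain fluorescent protein. Any disturbance of polarity, from the coverslip or from handling, would alter where the signal lies and leave her answer the same.

**3. How should she proceed?**

She has no need for spacers or for rejecting young embryos. She should make the ordinary slide, view both lines with the same settings, and tick yes if the tagged embryos are clearly brighter than the control's autofluorescence.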